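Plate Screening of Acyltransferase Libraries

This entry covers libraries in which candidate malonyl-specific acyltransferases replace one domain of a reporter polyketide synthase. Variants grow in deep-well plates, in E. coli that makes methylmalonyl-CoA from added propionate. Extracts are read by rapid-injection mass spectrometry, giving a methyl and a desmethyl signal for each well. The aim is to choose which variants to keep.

Every well's product ratio reflects the cells' substrate pools as well as the enzyme. With propionate alone, malonyl-CoA is so scarce that discarding methyl-dominated wells can discard good domains.

1. Screen in a host with integrated matC and matB, because malonate needs importing and activating to be useful.
2. Induce with 0.1 mM IPTG at 18 °C, adding 20 mM neutralized sodium malonate and 20 mM propionate, and incubate for six days. Malonate can shift ratios over a hundredfold, while propionate supplies the other modules.
3. Include wells lacking malonate, matBC or both, because few domains have been characterized this way.
4. Titrate malonate on a pilot plate at fixed propionate, since high doses slow growth.
5. Calibrate and record both titres, because a ratio can improve merely through loss of methyl product.
6. Rank only supplemented wells. Mark propionate-only results undetermined, since they confound supply with selectivity.
7. If ratios barely respond, check malonyl-CoA in parallel RppA cultures by reading flaviolin at 340 or 520 nm, because the supplementation may have failed.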